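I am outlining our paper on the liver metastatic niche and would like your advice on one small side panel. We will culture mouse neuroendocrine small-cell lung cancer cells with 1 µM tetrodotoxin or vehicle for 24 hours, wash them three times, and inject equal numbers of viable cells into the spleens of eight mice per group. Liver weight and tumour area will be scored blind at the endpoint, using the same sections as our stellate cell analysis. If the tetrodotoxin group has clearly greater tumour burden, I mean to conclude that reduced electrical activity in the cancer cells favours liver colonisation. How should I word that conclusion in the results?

If I picture heavier livers in the tetrodotoxin group, what else could have produced them? Unequal starting viability is largely handled by injecting equal numbers of live cells, and blind scoring deals with observer bias. Toxin acting on the mouse seems remote after three washes from 1 µM. Eight mice per group is modest for a variable model, but the premise is a clear difference.

The washing raises a harder issue, though. Tetrodotoxin binds reversibly, so the same washes that protect the mouse also unblock the sodium channels, probably within minutes. The cells would then lodge in the liver, survive and grow with their channels available. Whatever suppression occurred was in the dish, and any effect in the animal must come from something that persisted afterwards.

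Could that something be lasting quietness? It could, but excitable cells often compensate for a day of silencing by increasing their excitability. If these neuroendocrine cells do so, the treated group might reach the liver more active than the controls. Greater burden would then mean that electrical activity helps colonisation, the reverse of the intended claim. I do not know that this rebound happens here, but nothing in the design excludes it. A lasting change in secretion or cell state could also explain the result, and neither liver weight nor tumour area separates these readings.

I would write: "Pretreatment with 1 µM tetrodotoxin for 24 hours, followed by washout, increased liver tumour burden after intrasplenic injection. Because blockade is reversible and rebound hyperexcitability is possible, this result does not establish whether reduced or increased activity favours colonisation." I am confident the stronger claim is unsupported, although rebound itself remains only a risk.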